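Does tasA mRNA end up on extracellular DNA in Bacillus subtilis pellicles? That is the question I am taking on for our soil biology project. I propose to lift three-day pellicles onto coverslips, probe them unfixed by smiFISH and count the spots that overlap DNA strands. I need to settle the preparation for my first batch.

I could miss signal by leaving the strands whole. Mature static Pseudomonas aeruginosa PAO1 biofilms show lasB labelling on their unfixed fibres only once the DNA is partly digested. That may not transfer to Bacillus, but it sets my starting point. An untreated pellicle will show whether digestion gains signal or costs strands, and digested material with sense probes will check for binding to DNA. My first batch will get 0.05–0.1 mg/mL DNase I at 37°C for 30 minutes, followed by a rinse, before any probe goes on.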